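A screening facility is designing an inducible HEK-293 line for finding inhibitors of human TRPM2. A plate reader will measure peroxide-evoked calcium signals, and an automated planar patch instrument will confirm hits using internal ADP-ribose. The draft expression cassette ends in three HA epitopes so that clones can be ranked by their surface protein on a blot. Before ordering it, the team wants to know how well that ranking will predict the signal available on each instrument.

Begin with what produces each signal. Whole-cell current is

I = N × Po × i,

where N counts surface channels, Po is their open probability and i is the current through one open channel. Calcium entry depends on the same factors, although fluorescence is not proportional to it. A surface blot instead gives roughly

B = k × N,

where k reflects detection efficiency. Neither Po nor i appears, so a strong band can accompany an almost silent channel.

The draft cassette creates that situation. Human TRPM2 with a C-terminal triple HA reaches the membrane, yet its peroxide response almost vanishes and its ADP-ribose currents are much smaller. The likely explanation is that the tag disturbs the NUDT9H gating domain and lowers Po. Because the defect belongs to the protein, it affects both instruments and every clone.

The procedure follows from this.

1. Recover activity by encoding one in-frame HA copy followed immediately by a stop codon. This largely restores function. Verify by sequencing that no further repeat can be translated. Adding a flexible linker is an untested alternative.
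2. Before selecting clones, prepare single-HA, untagged and mock-transfected cells. Complete equivalence to wild type is unproven, so the untagged channel sets the standard.
3. Compare their baseline-subtracted Fura-2 responses to 10 mM H2O2.
4. Record with 0.2 and 0.6 mM internal ADP-ribose at identical free calcium, such as 1 µM. Larger cells tend to hold more channels, so calculate J = peak current / capacitance.
5. At each concentration, use group means to calculate (J tagged − J mock) / (J untagged − J mock). At comparable expression, a value near one supports using the construct.
6. Check that one HA is detectable after biotinylation. Fewer epitopes may lower k, which you can offset with more sample or better blotting conditions without sacrificing channel activity.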